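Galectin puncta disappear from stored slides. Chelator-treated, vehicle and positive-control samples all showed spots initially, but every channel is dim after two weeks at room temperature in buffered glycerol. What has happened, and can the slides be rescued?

The staining has most likely deteriorated in storage. Dimming in every channel, including the positive control, points away from a chelator effect. Restaining may recover the puncta, but I would use the original images or a fresh experiment for quantification.

There are three likely contributors:

1. The fluorophores have faded. Buffered glycerol without antifade offers little protection against light and oxidation, and its pH can drift. Fresh mountant can reverse pH quenching, but destroyed dye needs replacing.
2. The antibodies have dissociated. This happens faster in warm liquid mountant and often leaves a haze. Restaining usually helps.
3. The specimen has degraded. Drying or microbial growth is likelier if the edges were unsealed, and badly affected slides need replacing.

First, image fluorescent beads or a fresh slide at your original settings to exclude a microscope fault, and inspect the stored cells by phase contrast. If they look intact, try rescuing one positive control:

1. Remove any sealant and soak the slide in PBS until the coverslip lifts freely.
2. Wash three times for five minutes and image in fresh PBS. If the signal returns, remounting is enough.
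3. Otherwise, block for 30 minutes in 3% BSA with your usual permeabilising agent, then apply the primary overnight at 4 °C.
4. Wash, add the secondary for an hour at room temperature, wash again and mount in antifade. Keep the same fluorophore for each target, since some old antibody will remain.

If clear puncta return, restain the rest together and treat the results as qualitative. If they do not, repeat the experiment. Avoid counting the faded slides, because weak puncta disappear first and could distort the treatment comparison.

Next time, post-fix in 2 to 4% PFA for ten minutes after the secondary washes, rinse, and use a curing antifade mountant. Store the slides in the dark at 4 °C and image all conditions in one session within a few days.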